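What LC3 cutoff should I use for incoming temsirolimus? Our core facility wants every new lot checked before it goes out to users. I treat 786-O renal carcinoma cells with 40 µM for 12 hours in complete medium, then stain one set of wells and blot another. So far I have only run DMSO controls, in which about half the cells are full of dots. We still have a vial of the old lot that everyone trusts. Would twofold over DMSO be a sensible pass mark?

Run the old lot first, and let it show which way LC3 moves before you choose a cutoff. Your dotted controls suggest high basal autophagy. LC3-II is consumed by the process that makes it, so active drug can lower it by speeding clearance more than formation. A twofold rule could reject good lots.

Set up DMSO, drug, 40 µM chloroquine, and drug plus chloroquine, keeping medium and subconfluent density fixed. Score at least 200 methanol-fixed cells per condition for the percentage with more than 20 puncta. Blot LC3-II against actin, and phospho-S6 against total S6. Take your limits from drug-to-DMSO ratios in at least three independent runs.

If the old lot lowers LC3, pass a new one when both LC3 measures fall within those limits, chloroquine prevents the fall, and phospho-S6 disappears in the chloroquine-free sample. Quarantine and retest lots giving flat or higher LC3. Void the run if the reference fails or chloroquine alone causes no accumulation, and watch viability.

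Evidence for the fall is limited to one line at high dose, so trust your reference if it rises instead.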